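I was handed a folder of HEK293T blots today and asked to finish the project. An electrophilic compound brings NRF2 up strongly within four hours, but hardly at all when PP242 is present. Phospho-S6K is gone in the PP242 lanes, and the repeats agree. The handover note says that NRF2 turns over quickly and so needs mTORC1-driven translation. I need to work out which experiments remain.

The most important thing is to put Torin1 beside PP242. Both inhibit the mTOR active site, but they are chemically distinct, so a real requirement for mTOR should show up with either. In this line PP242 can abolish induction that Torin1, rapamycin and starvation leave standing. The half-life argument therefore can't carry the conclusion, and more PP242 repeats would reproduce an off-target effect just as faithfully as a real one.

I'll plate five conditions together: vehicle, PP242, Torin1 starting at 250 nM, rapamycin at 20–100 nM, and medium lacking serum and amino acids. Each gets four hours with or without our compound. They will share an incubator, because oxygen around 1% can sharply reduce responses to electrophiles.

Next to NRF2 I'll probe phospho-S6K and phospho-4E-BP1, and phospho-AKT Ser473 if we want to discuss mTORC2. I must titrate the two active-site drugs until these markers fall equally, or a negative Torin1 result could just mean underdosing. Rapamycin can't settle things, since it leaves much 4E-BP1 phosphorylation and acute mTORC2 activity.

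My measure will be loading-normalized NRF2 with compound minus that without. I'll test that quantity in each condition directly against vehicle.

If PP242 stands alone, I'll report a probable off-target effect. If Torin1 joins it, mTOR becomes plausible and I'll plan genetic confirmation. Today I can say only that PP242 prevented induction and that mTOR may not be the reason.

After that I'll locate the step, stopping degradation for three to four hours with 10 μM MG-132 or 2 μM MLN4924, with and without PP242. If NRF2 piles up normally, reduced synthesis is unlikely. If it doesn't, or if overall translation drops, I still won't know the responsible target.

I shouldn't prejudge this. The discrepancy rests on sparse blot evidence without genetics or an identified target, and other groups get mixed results. I need to see it with our compound, and longer inhibition or other cells could behave differently.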